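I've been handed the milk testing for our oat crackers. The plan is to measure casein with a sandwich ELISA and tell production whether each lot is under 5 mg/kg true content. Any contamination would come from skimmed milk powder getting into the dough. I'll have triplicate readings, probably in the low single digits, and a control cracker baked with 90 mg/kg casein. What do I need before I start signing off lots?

Normally I'd divide by the control's recovery, but that assumes recovery holds at trace levels. For egg in wheat cookies, the Morinaga ELISA's recovery drops enough to halve such results. That isn't established for casein, so I'll hold borderline lots, bake crackers dosed at 5 mg/kg, and assay three separate extractions beside the control and a blank. If recoveries agree precisely enough to exclude a gap that would change a verdict, I'll keep one factor. If trace recovery is clearly lower, I'll rule out underdosing with a fresh-premix batch, then calibrate near 5 mg/kg.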